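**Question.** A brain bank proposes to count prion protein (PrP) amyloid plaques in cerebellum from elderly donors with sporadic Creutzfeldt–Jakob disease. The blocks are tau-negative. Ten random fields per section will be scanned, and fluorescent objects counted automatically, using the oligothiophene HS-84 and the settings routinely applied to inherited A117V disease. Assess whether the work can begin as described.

**Model answer.** Many would worry that the dye also binds tau aggregates, but these blocks contain none. More important is the transfer of a detector between forms of a target. A shared name doesn't guarantee a shared recognition site. Bovine testis galactosidase, for example, leaves certain zebrafish sugar chains uncut despite their having its advertised linkage, so their terminal galactose goes uncounted.

Sporadic plaques might likewise escape a dye that suits A117V, and donors would be wrongly listed as plaque-poor. That remains a suspicion for this disease.

In F198S cerebellum, however, HS-84 can fail to label thioflavin S-positive PrP cores, and instead labels material around them, probably amyloid-β (Aβ). Excluding tau therefore doesn't make the signal PrP. Before starting, the bank should compare HS-84 with thioflavin S and a mid-region PrP antibody on successive sections, include an A117V staining control, and immunostain every donor for Aβ. Cores and rims should be scored separately. If confirmed cores stay dark, it should count thioflavin-positive, PrP-positive cores instead.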